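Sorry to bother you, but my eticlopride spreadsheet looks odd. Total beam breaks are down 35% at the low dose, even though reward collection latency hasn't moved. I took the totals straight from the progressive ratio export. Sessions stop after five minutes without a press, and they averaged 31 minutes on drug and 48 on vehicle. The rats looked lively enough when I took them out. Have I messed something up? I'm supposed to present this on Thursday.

Your data look fine. The totals are lower because the drug sessions were shorter: 31 minutes is 35% less than 48, which matches the drop in beam breaks. Activity per minute is therefore about the same, consistent with the unchanged collection latency and your lively rats.

There are three things to do for Thursday.

1. Divide each rat's beam breaks by its own session length and plot the drug and vehicle rates, since group averages can hide individual differences.

2. If you have timestamps or time bins, also compare an opening window that every rat completed, such as the first 15 minutes. Activity changes over a session, so this is the fairer comparison.

3. Show breakpoint as your main result, with activity rate and collection latency beside it.

If breakpoint is lower and those checks hold, you can say that eticlopride made the rats stop working sooner, with no sign of general motor slowing at this dose.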